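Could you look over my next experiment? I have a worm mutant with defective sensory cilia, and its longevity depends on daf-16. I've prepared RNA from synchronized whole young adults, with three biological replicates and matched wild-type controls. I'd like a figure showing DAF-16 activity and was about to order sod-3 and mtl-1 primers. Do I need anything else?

Yes, order primers for genes that DAF-16 turns down, starting with dod-24, dod-17 and C32H11.4. In daf-10 mutants these drop while your two reporters stay put, although longevity needs daf-16. Cilia mutants differ, so validate them in yours. Summarize −ΔΔCt separately for each direction. These genes have other regulators, so use identical bacteria and cross your mutation into daf-16 and daf-12 nulls, comparing each double with the null alone. Claim DAF-16 dependence only where the drop diminishes without daf-16 and the genotype interaction on ΔCt is significant by two-way ANOVA.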